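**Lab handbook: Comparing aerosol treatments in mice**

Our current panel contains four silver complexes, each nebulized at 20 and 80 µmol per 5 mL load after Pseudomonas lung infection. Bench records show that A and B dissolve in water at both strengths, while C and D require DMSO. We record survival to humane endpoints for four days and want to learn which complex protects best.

1. **Prepare A and B in sterile water.** Putting everything in 10% DMSO looks fair, but the solvent can wipe out most of a soluble silver complex's high-dose protection and invert its dose response.
2. **Dissolve C and D in DMSO, then dilute with water.** Use the lowest common percentage that keeps 80 µmol dissolved, to limit exposure.
3. **Run an infected sham for each vehicle concurrently.** Each treatment needs its own baseline. Add about 1 mM phosphate buffer if blank vehicles need ions to nebulize.
4. **Give A and B in DMSO only as additional bridging arms.** Shams cannot expose a drug's interaction with solvent. Cover both doses, favoring 80 µmol if mice are limited, because low doses can hide the loss.
5. **Measure the interaction.** Benefit is treated survival minus matching sham survival. Report DMSO benefit minus water benefit at each dose, with confidence intervals. Prior evidence is too sparse to supply a correction factor.
6. **Compare shams and test a dose-by-vehicle term in a survival model.** Small groups can miss interactions, so rank across vehicles only when the intervals exclude a meaningful one.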